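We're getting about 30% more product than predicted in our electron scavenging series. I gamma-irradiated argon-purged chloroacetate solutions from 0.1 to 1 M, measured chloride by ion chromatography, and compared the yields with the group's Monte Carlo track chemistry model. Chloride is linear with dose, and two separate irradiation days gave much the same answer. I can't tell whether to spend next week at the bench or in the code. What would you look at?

I'd spend the first two days at the bench, because my best bet is real chloride from chemistry that the model doesn't count. Argon leaves hydroxyl radicals and hydrogen atoms free to attack chloroacetate, and the resulting radicals can release more chloride. That would be both reproducible and linear with dose.

Repeat 0.1 and 1 M with and without about 0.5 M tert-butanol, which intercepts most hydroxyl radicals. Avoid formate and isopropanol, whose radicals can drive chain dechlorination. If the excess largely disappears, run the series with tert-butanol and include it in the model.

Meanwhile, plot the ratio of measured to predicted yield against concentration. A gap that grows toward 1 M and survives the alcohol points to the code. Check for capture of electrons before hydration, time-dependent and ionic strength effects on the rate constant, and direct radiolysis of the solute.

A flat 30% gap suggests calibration instead. Run Fricke dosimetry in the same vials and position, and spike chloride into the diluted samples, since the large chloroacetate peak can distort its integration. Include unirradiated blanks of the same age, because hydrolysis during longer exposures can mimic a dose response.

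If none of that settles it, test the model against published nitrous oxide or methyl chloride yields at matching scavenging capacity. Falling short there too would implicate its initial electron yield or spur size.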